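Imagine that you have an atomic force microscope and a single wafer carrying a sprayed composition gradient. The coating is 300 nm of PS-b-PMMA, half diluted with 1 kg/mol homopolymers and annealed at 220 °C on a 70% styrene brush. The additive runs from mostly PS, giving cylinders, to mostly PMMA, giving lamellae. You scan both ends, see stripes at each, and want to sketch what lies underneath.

Surface stripes can be either cylinders lying down or lamellae standing up. Neat-copolymer rules would suggest neither on this brush, but abundant short chains can reverse those rules, probably by seeking the substrate. Flat cylinders let PS and its homopolymer cover the styrene-rich brush, while upright lamellae give both homopolymers access. So sketch horizontal cylinders at the PS-rich end and mostly vertical lamellae at the other, potentially through all 300 nm. Then cleave both ends and image the edges, because your tip sees only the top.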